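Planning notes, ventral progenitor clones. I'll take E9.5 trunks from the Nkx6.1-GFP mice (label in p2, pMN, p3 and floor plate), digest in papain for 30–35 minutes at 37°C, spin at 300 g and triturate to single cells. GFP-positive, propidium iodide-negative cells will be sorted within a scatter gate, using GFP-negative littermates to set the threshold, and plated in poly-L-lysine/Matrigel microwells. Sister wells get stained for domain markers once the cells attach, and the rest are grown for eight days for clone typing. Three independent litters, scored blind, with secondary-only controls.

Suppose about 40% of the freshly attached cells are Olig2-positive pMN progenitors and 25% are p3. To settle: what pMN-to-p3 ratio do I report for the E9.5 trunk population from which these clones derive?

Let's imagine we report 40 divided by 25, or 1.6, and sections later show something quite different. Where would we have gone wrong? Our littermates establish background fluorescence, and our secondary-only wells establish background staining. Neither sees cells that died in papain, fell outside the gate or never attached, and all three litters would share any such bias.

So we need to size up selective loss. Losing half of everything leaves the ratio untouched. For a true 1:1 mixture to read as 1.6:1, we would have to recover p3 cells only about 60% as efficiently as pMN cells. At E9.5 these are adjacent, similarly sized, cycling neuroepithelial cells with similar junctions and no long axons to shear off. Papain is gentle, both domains express Nkx6.1, and Matrigel offers both a suitable surface. We could imagine floor plate cells or young neurons behaving differently, but their loss would shift both percentages together and cancel from our ratio. A modest bias is possible, but we have no good reason to expect one that large.

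Could the cells instead change identity before we count them? We have removed them from their Shh source, which could matter over eight days. However, we stain the sister wells on attachment, within hours, when their existing transcription factors should still largely reflect their origin. Some cells at this age may carry both Olig2 and Nkx2.2 as the boundary sharpens, so we should state how we assigned those, but that is a matter of defining the categories.

We therefore report a pMN-to-p3 ratio of about 1.6:1, or 8:5, as our estimate for the E9.5 trunk population, noting that it was measured in freshly attached, sorted cells. The 40% and 25% themselves describe that GFP-positive fraction, rather than all trunk cells.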